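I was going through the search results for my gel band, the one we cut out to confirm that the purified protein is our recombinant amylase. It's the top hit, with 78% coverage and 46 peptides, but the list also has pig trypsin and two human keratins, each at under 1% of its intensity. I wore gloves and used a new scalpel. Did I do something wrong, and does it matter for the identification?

You did nothing wrong, and the identification stands. With 46 peptides and 78% coverage, the band is convincingly your amylase.

The pig trypsin is the enzyme added to digest your protein. It also cuts itself a little, so it is expected in the results. Keratins come from skin flakes and dust that reach gels, buffers and tubes even when you wear gloves. At under 1% of the amylase intensity, yours is a clean sample.

There is no need to repeat anything. Report the coverage and peptide count, and list the other three as routine handling contaminants. If you also need to state the purity of the preparation, judge that from the whole gel lane, since this analysis covers only the band you cut.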